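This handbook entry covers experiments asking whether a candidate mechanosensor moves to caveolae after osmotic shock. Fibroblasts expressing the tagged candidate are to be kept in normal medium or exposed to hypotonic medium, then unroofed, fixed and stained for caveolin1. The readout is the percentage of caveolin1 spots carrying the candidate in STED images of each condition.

1. Treat partial overlap as a lead. On these membranes, tagged EHBP1 overlaps about a fifth of caveolae and really sits at highly curved ones. At least one overexpressed dynamin2 mutant scores almost as high, yet correlative electron microscopy shows it strong at clathrin sites and weak or absent at caveolae. The percentage cannot tell these situations apart.

2. Stain clathrin as a third color in both conditions. Thermo Fisher's heavy chain antibody MA1-065 works at 1:2000. This reveals whether the candidate occupies clathrin sites, although it has not been shown to make caveolar scoring more accurate.

3. Select several hundred caveolae far from clathrin, across several cells per condition. Try 150 nm between edges as a starting cutoff. Signal from neighboring clathrin is one possible source of misleading overlap, and this selection lets you look without it.

4. Place same-sized, caveola-free patches on the same membranes, equally far from clathrin. Score each caveola and patch with the same rule. This is the key comparison, because the patches measure chance overlap. Give each condition its own patches, since shock might change how much candidate is on the membrane.

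5. Compare the two fractions. If caveolae clearly score higher, neither chance nor neighboring clathrin accounts for the excess. Otherwise, report no detectable association away from clathrin and mark overlap near clathrin as unresolved. Recruitment should appear as a larger excess after shock.

6. Follow up an excess by staining the endogenous protein and correlating STED with platinum replica electron microscopy, which identifies caveolae by structure. Allow time for replica preparation and image alignment. Sparse or fleeting binding can still escape detection.

7. Record the candidate as recruited to caveolae only if the excess grows after shock and endogenous staining and correlative imaging support that location.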